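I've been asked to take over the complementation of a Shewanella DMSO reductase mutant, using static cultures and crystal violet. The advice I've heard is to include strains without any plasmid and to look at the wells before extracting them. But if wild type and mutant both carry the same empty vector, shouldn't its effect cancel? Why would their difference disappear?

A shared background doesn't cancel in a ratio; it pulls the ratio toward one. In static S. algae cultures, empty vector raises baseline biofilm enough to hide a roughly twofold DMSO response. By eye, carriers build heavy rings while DMSO adds bottom biofilm, so the ring probably swamps the difference. Alternatively, the plasmid or its additives weaken the response itself. Why the vector raises biofilm is unsettled. Plasmid-free strains reveal the response either way, so I'll run that pair beside the carriers, with and without DMSO, and photograph bottoms and rings before dissolving.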